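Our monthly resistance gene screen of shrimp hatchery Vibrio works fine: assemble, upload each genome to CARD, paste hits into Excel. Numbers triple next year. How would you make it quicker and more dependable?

I'd run CARD's own software, RGI, locally and have a script build the spreadsheet. That removes the uploading and pasting while keeping your results comparable.

1. Install RGI through conda or a container, and fix the software and database versions so results don't drift between months.
2. Keep one sample sheet with isolate ID, date, tank and read filenames.
3. Use Snakemake to run your current assembler, QUAST and RGI, since it resumes after failures. Add ResFinder to cross-check acquired genes. Flag depth below 30-fold or assemblies outside roughly 4 to 6.5 Mb.
4. Run RGI with `--include_loose`, since even a nearly identical gene can miss its Strict cutoff. Keep Perfect and Strict hits, and flag Loose ones for review, using at least 80% identity and 80 to 120% of reference length as a rough starting filter. Merge them into one workbook with identity, coverage and database version. Give every isolate a status, so a failed run never looks like a negative.
5. Rerun a previous month to confirm agreement, then include a known positive genome in every batch.

Update CARD once or twice a year and rescreen the archived assemblies when you do. It also helps to list expected chromosomal hits separately, such as blaCARB and tet(35) in Vibrio parahaemolyticus, so newly acquired genes stand out.

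If nobody wants to maintain scripts, a saved Galaxy workflow gives you batch processing in a browser, provided the hatchery is happy using a public server.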